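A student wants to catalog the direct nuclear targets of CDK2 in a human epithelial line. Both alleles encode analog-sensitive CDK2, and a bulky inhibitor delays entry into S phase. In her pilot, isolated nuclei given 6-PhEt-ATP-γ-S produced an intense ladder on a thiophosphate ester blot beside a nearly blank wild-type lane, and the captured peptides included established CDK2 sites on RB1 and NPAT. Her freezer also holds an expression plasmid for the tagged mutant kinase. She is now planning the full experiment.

Question 1. Should she introduce the plasmid before scaling up?

Answer. No, she should use the line as it is. A knock-in can respond to inhibitor yet label too faintly for mapping, which shows up as little signal above controls and missing known substrates. That calls for expressing more analog-sensitive kinase and verifying that it binds its cyclin. Her pilot, however, gave strong specific labeling and recovered RB1 and NPAT. Extra kinase would add work and risk labeling nonphysiological targets.

Question 2. How should she carry out the labeling?

Answer. She prepares two or more replicates of about 1 mg of nuclear protein each. Wild-type nuclei with analog and knock-in nuclei with ordinary ATP serve as negative controls.

She swells the cells on ice for 15 minutes in 10 mM HEPES pH 7.4, 10 mM KCl and 2 mM MgCl₂ with protease inhibitors. After Douncing, she collects nuclei through 30% sucrose at 1,000 × g for 10 minutes and washes them three times. The nuclei then rotate at 30°C for two hours in 2 mL of the same buffer plus 0.5 mM MnCl₂ and 100 µM analog, with no competing ATP or GTP. She pellets them, treats an aliquot with p-nitrobenzyl mesylate, and repeats the blot. The remainder goes to digestion, peptide capture and mass spectrometry.

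Question 3. Which sites should she believe?

Answer. She accepts those seen in all replicates, discards any seen in either control, and checks that the known targets reappear. A site gains support if it falls in inhibitor-treated cells. Since CDK1 can cover for CDK2, an inhibitor of both may expose responses that would otherwise be hidden. Important candidates should be tested with purified CDK2 and cyclin, and absence from her catalog does not rule a protein out.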